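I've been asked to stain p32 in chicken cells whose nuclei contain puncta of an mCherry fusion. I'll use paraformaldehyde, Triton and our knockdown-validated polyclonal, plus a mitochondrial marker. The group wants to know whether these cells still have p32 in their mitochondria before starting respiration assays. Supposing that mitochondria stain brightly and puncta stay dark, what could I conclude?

A dark compartment beside a bright one makes me pause, because a binding site that is available in one setting can be concealed in another. Indeed, a p32 antibody can miss nuclear puncta while working elsewhere, possibly through masking. To claim absence there, I would need to test it on puncta containing fluorescent p32, stripped of its mitochondrial targeting sequence.

But that error matters only when the conclusion depends on the darkness. Mine depends on a specific positive signal in mitochondria. Any amount of unseen nuclear p32 would leave that observation standing.

I could therefore conclude that the mitochondria still contain p32. I'll run the ordinary stain, confirm overlap with the mitochondrial marker in mCherry-positive cells, and report just that, with no extra construct.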